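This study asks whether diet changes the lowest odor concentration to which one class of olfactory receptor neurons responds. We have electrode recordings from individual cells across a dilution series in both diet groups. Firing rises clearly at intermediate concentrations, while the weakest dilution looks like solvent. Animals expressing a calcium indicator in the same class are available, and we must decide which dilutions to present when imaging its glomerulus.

We will retain the weakest dilution. An extra spike disappears in one cell's spontaneous firing, but imaging pools dozens of axons on every trial, sampling far more neurons than our averaged recordings do.

**Prediction.** We will choose a plausible rate increase, Δr, from the dose-response curve, bounded by the electrode confidence interval. With σ as the trial-to-trial standard deviation of firing rate and N labeled axons, detectability is at most d′ = Δr√N/σ. Thirty-six axons offer up to a sixfold gain over one, reduced by correlated firing and optical noise. Direct evidence for this advantage is narrow, so we will bracket threshold on our own rig.

**Measurement.** We will extract ΔF/F from all labeled terminals as one region and average repeats within animals. A response must exceed solvent and grow with concentration. Postsynaptic confirmation will follow where feasible.

**Interpretation.** We will judge diet effects from imaging and spike dose-response curves together, because terminal calcium can change independently of firing. Disagreement will prompt checks of presynaptic inhibition, synapse number and calcium regulation before any claim about receptor sensitivity.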